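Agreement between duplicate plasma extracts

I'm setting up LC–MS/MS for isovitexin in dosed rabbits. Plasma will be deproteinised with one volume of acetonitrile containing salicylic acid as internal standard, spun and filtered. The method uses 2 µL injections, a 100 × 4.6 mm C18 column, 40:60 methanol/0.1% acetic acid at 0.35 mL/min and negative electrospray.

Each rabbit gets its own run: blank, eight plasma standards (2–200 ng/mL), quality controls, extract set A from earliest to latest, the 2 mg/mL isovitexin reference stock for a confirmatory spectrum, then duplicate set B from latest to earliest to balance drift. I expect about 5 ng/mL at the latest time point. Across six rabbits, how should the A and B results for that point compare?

Let's imagine that the duplicates disagree although the blank, standards and quality controls all pass. Those controls come before set A, so they cannot see anything introduced later. When we write out the middle of the sequence, we get the latest A sample, the 2 mg/mL stock and then the latest B sample, with no blank between them.

Now we size the possible carryover. The stock is 2,000,000 ng/mL, while our 5 ng/mL plasma becomes about 2.5 ng/mL after precipitation, an 800,000-fold difference. Just 0.000025% carried over from the needle, valve or column would raise B by 20%. As a rough estimate, a well-behaved system carries over 0.001–0.01%, which would add 20–200 ng/mL to the extract, or 40–400 ng/mL in reported plasma units. That same performance would be invisible after our top standard. The residue is isovitexin itself, with the same retention time and transition, and salicylic acid cannot correct for it.

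Could ordinary drift or extraction differences compete? The two extracts are only two injections apart, and we would expect them to differ by roughly 10–20% in either direction. That is small beside the likely residue. Reversing set B puts a very weak sample in the most contaminated position, and repeating the sequence for every rabbit repeats the bias.

We should therefore expect B to exceed A in all six rabbits, with A near 5 ng/mL and B plausibly at tens to hundreds of ng/mL, the excess fading over subsequent injections. Averaging them would flatten the terminal slope and lengthen the apparent half-life. We should acquire the spectrum separately or last, using stock diluted to around 100–200 ng/mL, then wash and confirm a clean blank before any further samples. For runs already acquired, we use A, provided that its opening blank was clean, and reinject B on a clean system.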